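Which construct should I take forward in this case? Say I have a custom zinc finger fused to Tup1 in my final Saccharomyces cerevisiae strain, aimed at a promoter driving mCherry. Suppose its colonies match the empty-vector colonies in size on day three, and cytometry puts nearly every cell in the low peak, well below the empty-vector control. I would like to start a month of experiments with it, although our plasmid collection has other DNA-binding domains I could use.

Take the one you have. The time to change binding domains is when a repressor harms growth or leaves many cells unrepressed. In this yeast, Zif268 joined to Tup1 or the Sin3 C-terminus can barely form colonies, in all likelihood through stray repression of genes needed for growth, and TetR is the usual replacement. In the case you describe, however, the final strain grows like its control and nearly all cells are repressed. That meets both requirements, so a swap has nothing to fix. Keep your fusion and start the experiments.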